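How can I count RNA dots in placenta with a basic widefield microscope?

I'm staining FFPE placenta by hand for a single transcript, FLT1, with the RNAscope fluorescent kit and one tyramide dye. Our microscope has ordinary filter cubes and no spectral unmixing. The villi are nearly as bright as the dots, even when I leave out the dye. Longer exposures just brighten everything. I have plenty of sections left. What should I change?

Best answer: Add an alkaline peroxide photobleach right after the AMP3 washes, before you reach for HRP. The timing matters just as much with one channel as with three.

You might expect the safest moment to be before the probe goes on. However, staining suffers that way, and the suspected reason is alkaline damage to the RNA. Nor would I bleach your existing slides, since the dye may fade too. Just after amplification, the trees are sturdy enough to give countable dots and there is no dye to lose.

Keep everything through AMP3 unchanged, including the kit's separate peroxide block. Give a quick PBS rinse, then submerge the slides flat in fresh 4.5% hydrogen peroxide plus 24 mM sodium hydroxide in PBS. Use a clear container on a white lightbox for 30 minutes. Remove all traces with sterile deionized water and wash buffer, then resume with HRP, tyramide and blocker.

Evidence is thin and comes from machine-stained kidney tumors. Test PPIB and dapB both ways at one exposure. You want dimmer villi, undiminished PPIB and virtually no dapB dots. If you lose spots, bleach more briefly.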